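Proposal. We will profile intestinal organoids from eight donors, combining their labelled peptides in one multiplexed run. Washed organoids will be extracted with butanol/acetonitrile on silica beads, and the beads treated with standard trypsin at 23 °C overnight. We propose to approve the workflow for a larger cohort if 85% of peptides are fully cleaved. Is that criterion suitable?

Review. Drift between runs is the usual objection, but these samples share one run. My concern is that the criterion inspects only what emerges from a solid. Material that a reagent never enters gives no signal, much as nematode larvae with insufficiently digested cuticles exclude antibodies and look negative.

Trypsin may cut the aggregate's surface thoroughly while leaving its interior on the beads. You could therefore approve a workflow that misses many proteins.

With cultured cells, overnight digestion gives the best cleavage score, yet rapid trypsin at 60 °C finds roughly a quarter more proteins. Organoids may differ, so please pilot both on pooled material, four replicates each at equal input. Use heat-stable trypsin in its rapid buffer at 1:25, shaking for 60 minutes, and base approval on identifications, sequence coverage and reproducibility.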